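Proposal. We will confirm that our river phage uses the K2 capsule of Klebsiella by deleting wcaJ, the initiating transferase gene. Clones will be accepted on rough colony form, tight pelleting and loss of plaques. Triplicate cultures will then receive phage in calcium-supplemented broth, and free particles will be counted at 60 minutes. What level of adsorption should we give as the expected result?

Review. Your acceptance criteria show a large loss, but the experiment needs a total one. Something that looks dead in one assay can be quite active in a more permissive one. Immunologists meet this with TN6, a chaperone mutant that cannot bind its folded partner yet, when overproduced, still helps it reach the cell surface, probably by acting before folding finishes.

Your permissive assay is the hour of adsorption. It could read high even if capsule is the only receptor, leading you to abandon a correct hypothesis.

I would not promise zero. A ΔwcaJ strain meeting all your criteria can retain large polysaccharide, the likely reason it can bind most phage by 60 minutes. Other rough mutants stay below about a tenth. This isn't seen everywhere, so please check it in your background. Add a different capsule mutant, a 10-minute sample, and an alcian blue gel of polysaccharide from equal cell numbers. State that, if remnants are responsible, binding should rise only in mutants retaining material above 250 kDa.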